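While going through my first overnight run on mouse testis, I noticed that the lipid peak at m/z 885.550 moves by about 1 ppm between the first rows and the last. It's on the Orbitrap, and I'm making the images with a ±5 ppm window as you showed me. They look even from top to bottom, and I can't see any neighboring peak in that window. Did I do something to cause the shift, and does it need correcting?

No, you didn't do anything wrong, and it doesn't need correcting. A drift of about 1 ppm overnight is normal for an Orbitrap, usually from small temperature changes in the room and electronics. At m/z 885.550, that is less than 0.001, while your window extends about 0.0044 on either side. With even images and no neighboring peak, you can carry on with the analysis.

A few habits are useful from here:

- Center the window on the peak's average measured m/z across the whole run, so you have room on both sides.
- Note the drift in your run log, so you know what is typical for this instrument.
- Check the calibration before each long run. If you later need tighter accuracy for identifications, you can use a known peak as a lock mass. In negative mode, yours is almost certainly deprotonated PI 38:4, a common choice on tissue.

I'd only revisit this if the peak moved about 3 ppm from the window's center, jumped suddenly, or gave images that faded in the order of acquisition. In that case, recalibrate the data against known peaks and check whether the room temperature changed overnight.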